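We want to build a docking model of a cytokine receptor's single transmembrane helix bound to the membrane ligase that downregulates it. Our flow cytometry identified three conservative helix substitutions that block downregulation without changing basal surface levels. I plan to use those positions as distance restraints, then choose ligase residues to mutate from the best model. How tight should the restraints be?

Resistance can come from the side chain you introduced, even when the one you removed contributes nothing. Docking would satisfy your restraints regardless, so you could end up mutating an imaginary interface.

Before modeling, exchange the complete hydrophobic segment for polyvaline of matching length, retaining boundary anchors, juxtamembrane sequence and cytoplasmic lysines. The result is interpretable only with normal assembly and comparable surface levels. Measure geometric mean staining with ligase (P), without it (M) and on receptor-negative cells (B). Compare 1 − (log P − log B)/(log M − log B) across this construct, wild type and a resistant tail truncation.

Should downregulation persist, drop the restraints on replaced residues, test native valines using polyleucine, and scan both juxtamembrane regions for determinants. Should it disappear, check that another ligase still works, then restore your candidates to the scaffold, expecting that rescue may be slight.

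Even rescuing residues justify only tentative restraints. Staining cannot demonstrate contact or tell whether a mutant ever meets the ligase.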